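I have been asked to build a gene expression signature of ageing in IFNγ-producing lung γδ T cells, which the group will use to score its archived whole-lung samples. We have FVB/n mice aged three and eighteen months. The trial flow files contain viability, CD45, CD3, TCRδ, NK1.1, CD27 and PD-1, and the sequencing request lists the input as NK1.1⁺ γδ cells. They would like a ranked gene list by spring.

Most people would sequence the NK1.1⁺ cells as requested, since that marker favors IFNγ producers in C57BL/6J. But our animals are FVB/n, where the association reverses and NK1.1 is higher on CD27⁻, IL-17-biased cells, especially the abundant lung Vγ6⁺ subset. I would probably deliver an ageing signature of those cells, and every archive score would inherit the wrong label.

So the request has to change. From live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes, I will collect CD27⁺ cells whatever their NK1.1 level, placing the boundary with a fluorescence-minus-one control. CD27⁻ cells will be my comparator. A lung gives only about 5,000 γδ cells, a minority of them CD27⁺, so each replicate may need its own pool of mice.

Before paying for libraries, I will check at both ages that few collected cells are CD3-bright and PD-1-high, which would suggest Vγ6⁺ carryover. I will also stimulate spare cells and stain for IFNγ and IL-17A. Because CD27 only enriches, I will describe the signature as coming from IFNγ-biased cells.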